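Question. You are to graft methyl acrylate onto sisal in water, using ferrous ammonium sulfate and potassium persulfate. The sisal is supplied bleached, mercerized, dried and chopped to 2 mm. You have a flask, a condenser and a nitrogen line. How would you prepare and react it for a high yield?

Model answer. The reagents must travel into dense material, and sites they never reach behave as though absent. Similarly, jelly left on a fish retina weakens staining beneath it, which probably makes crowded regions seem short of cells.

Drying probably closes the sisal's pores, so immediate reaction could make a good substrate look poor. Dried citrus cellulose barely grafts until reswollen, although this needs testing for sisal.

I would stir 0.5 g in 100 mL of water for 24 hours, add equimolar iron and persulfate at 40 °C, and then react with 0.24 mol/L monomer for two hours at 60 °C under the condenser. Nitrogen does not help citrus cellulose, so before trying it I would compare soaked and unsoaked replicates after acetone extraction, lengthening the soak until grafting levels off.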